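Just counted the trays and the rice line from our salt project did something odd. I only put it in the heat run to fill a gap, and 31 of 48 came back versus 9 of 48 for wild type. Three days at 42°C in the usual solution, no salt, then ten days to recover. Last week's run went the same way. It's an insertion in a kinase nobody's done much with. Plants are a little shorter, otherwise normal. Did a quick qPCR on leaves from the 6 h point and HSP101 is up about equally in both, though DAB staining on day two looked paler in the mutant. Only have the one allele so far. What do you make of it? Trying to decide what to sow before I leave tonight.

It looks like real heat tolerance, given 65% against 19% and a repeat, but you can't yet credit the kinase because rice insertion lines often carry other mutations. Equal HSP101 at 6 hours doesn't rule out a faster heat shock response, which is best checked in the first half hour. My best bet is that the mutant loses less water, through smaller leaves or tighter stomata. Over days at 42°C, shoots can dry out fatally even with submerged roots. Better peroxide scavenging is next, but paler DAB could simply reflect less damage.

Tonight I'd sow:

- Mutant and wild type, ideally null siblings, 48 each per treatment, for your usual run, a near-saturated run under lids and an unheated control. If the gap shrinks at high humidity, suspect water loss. Any gap that remains suggests additional protection. Extend the heat if everything survives.
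- About 100 seeds from a heterozygote, if you have them, to test whether survival follows the insertion.
- A second wild-type batch, repeated in three days, for size-matched comparisons.
- Two dozen spares of each for early qPCR, DAB at 0, 2 and 6 hours, before visible injury, and leaf relative water content through at least 36 hours, since differences can take a day to appear.
- A few of each for backcrossing and seed.

Mix genotypes within trays and sow about 20% extra. If space is tight, prioritise the segregating family and the humidity comparison. Tomorrow, order a second allele or start a CRISPR knockout, as that or complementation will be the slow step.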